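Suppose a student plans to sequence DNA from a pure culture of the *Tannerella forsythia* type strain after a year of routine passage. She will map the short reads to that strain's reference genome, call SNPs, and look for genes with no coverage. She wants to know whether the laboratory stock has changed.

**1. When can reads mapped to *T. forsythia* give a false picture of its evolution?**

They can do so when the sample contains other Tannerella species, as dental calculus can. Relatives such as *Candidatus* Tannerella abscondita map to the same reference, and differences between species can be read as mutations or gene loss. Such samples need assembly, clustering by average nucleotide identity, and mapping against several species at once.

**2. Does her sample need that treatment?**

No, it does not. Her DNA comes from a pure culture of a known strain, so no second Tannerella species is there to contribute reads. Adding relatives to the index would resolve nothing.

**3. How should she analyse the reads?**

She should apply the usual depth, base quality and mapping quality filters, and inspect candidate deletions for reads spanning the junction, taking care around repeats. An early frozen stock, if available, will show which differences predate the passages. She should use the single reference as planned and treat well-supported variants as differences within that strain.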